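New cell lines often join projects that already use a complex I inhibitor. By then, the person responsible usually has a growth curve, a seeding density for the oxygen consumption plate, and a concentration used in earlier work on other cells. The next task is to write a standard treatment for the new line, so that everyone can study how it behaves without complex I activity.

1. Titrate the inhibitor again. Requirements can shift about twofold for one compound and twentyfold for another, and too few lines have been characterized to predict yours. Growth can slow well before blockade is complete.
2. Record basal oxygen use, then add inhibitor, oligomycin, independently titrated FCCP, and rotenone/antimycin A. Give metformin 24 hours beforehand because it enters slowly.
3. Correct the FCCP rates by subtracting the rotenone/antimycin rates. Adopt the smallest dose whose corrected rate is nearly zero relative to vehicle, because basal respiration can disappear too early.
4. Confirm that the stock dissolves at 1,000 times that dose if you use 0.1% DMSO.
5. Expose parental cells and isogenic complex I knockouts for 72 hours, supplying pyruvate and uridine so that knockouts can grow. Compare each with its own vehicle control. Knockout inhibition reveals off-target action, which concentration alone cannot tell you.
6. Verify in permeabilized cells that pyruvate/malate-driven ATP synthesis stops and succinate-driven synthesis continues, since this locates the block.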